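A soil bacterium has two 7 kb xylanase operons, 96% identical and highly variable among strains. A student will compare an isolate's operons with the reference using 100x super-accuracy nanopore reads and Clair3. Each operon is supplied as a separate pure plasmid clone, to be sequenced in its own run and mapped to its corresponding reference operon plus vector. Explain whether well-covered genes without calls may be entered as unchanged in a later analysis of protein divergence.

Long, similar copies with many variants raise the possibility of reads being credited to the wrong source. In whole-genome data, such reads can dilute a true allele and suppress its call without disturbing depth, so that divergence is underestimated.

For this to occur, reads from another copy must be present, or the reference must offer another copy to draw reads away. Here each run contains a single cloned operon, and each reference offers a single destination. The operons have no opportunity to exchange reads.

The ordinary interpretation therefore holds. After routine quality filtering, the student should enter well-covered genes without calls as unchanged, apply the called variants to the others, and translate the sequences for the divergence analysis.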